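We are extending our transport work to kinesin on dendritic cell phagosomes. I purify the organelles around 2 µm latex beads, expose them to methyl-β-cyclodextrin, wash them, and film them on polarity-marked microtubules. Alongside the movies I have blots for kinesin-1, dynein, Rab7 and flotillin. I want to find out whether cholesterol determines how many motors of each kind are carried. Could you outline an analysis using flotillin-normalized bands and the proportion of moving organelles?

A quick analysis could report motor gain from the blots and motor loss from the movies, with both being wrong. Briefly extracted late macrophage phagosomes lose about half their flotillin and Rab7, yet keep their dynein, which becomes less clustered. Since normalized signal equals target retention divided by reference retention, dynein appears doubled while transport declines.

Not every lab finds this, and it cannot be assumed for kinesin or dendritic cells. Test it as follows.

1. Establish amount per organelle, which matters most. Treat aliquots with 0, 10, 20 and 30 mM cyclodextrin for 15 minutes at 22°C, and confirm depletion with filipin. After washing, match samples by optical density at 600 nm using a bead standard curve. Keep bands within the linear range and calculate treated divided by control separately for all four proteins. Use flotillin as a reference only if it proves stable.

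2. Examine arrangement. Stain each motor and, blind to treatment, trace confocal intensity around at least 20 phagosomes per condition. The mean measures amount and should track the blot. The standard deviation along each trace measures patchiness. If only the latter drops, dispersal is likely, although diffraction hides fine structure.

3. Assess function independently. Record motile fraction and velocity in each direction. With an optical trap, compare time above half-maximal load at matched stall forces. Fewer movers and shorter stalls with normal speed point to weakened teamwork. Expose motor-coated beads to the same doses to rule out direct inhibition.

4. Distinguish the causes. Cyclodextrin can both scatter motors and remove regulators, so it cannot tell you which matters. Add purified lipophosphoglycan as a separate treatment, verifying that clusters disperse while cholesterol, Rab7 and both motors remain. Impaired transport under those conditions would support a role for clustering.

Conclude that a motor has left only when its signal per phagosome falls.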